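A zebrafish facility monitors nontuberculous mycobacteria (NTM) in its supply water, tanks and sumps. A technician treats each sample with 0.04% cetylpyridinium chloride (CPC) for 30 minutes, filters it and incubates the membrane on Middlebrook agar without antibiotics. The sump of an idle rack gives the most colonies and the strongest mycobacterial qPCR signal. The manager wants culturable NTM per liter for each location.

Start with what reaches the agar. If a liter holds M mycobacteria and B other organisms, and fractions s and r survive CPC and grow, the plate estimates P = sM + rB.

Although r is small, it is not zero. In clean water, NTM may form three quarters or more of the colonies. In an idle sump, B can be large enough to push that share below a tenth. Standing water favors both groups, so qPCR can rise with P whichever term dominates. Heterotrophic plate counts track B and give the better warning.

To isolate sM, measure its share of P. Randomly pick at least 10% of each sample's colonies and identify them by MALDI-TOF, using bead beating, a mycobacterial library and a positive control. Check unidentified isolates by acid-fast staining or sequencing. Then, for each location separately:

Recovered NTM/L = P × (NTM isolates ÷ isolates analyzed).

Report both counts and the number analyzed. Because CPC kills some NTM and competitors hide others, a low result beside high qPCR should be flagged as compromised culture.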